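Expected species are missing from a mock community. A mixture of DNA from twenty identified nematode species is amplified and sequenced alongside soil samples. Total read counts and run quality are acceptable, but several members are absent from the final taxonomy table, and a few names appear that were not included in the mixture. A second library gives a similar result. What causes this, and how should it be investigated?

Missing species alongside unexpected names most likely reflect misassignment, because references are incomplete, mislabelled or identical across species. Primer mismatch and filtering losses come next. Search the unfiltered reads for each missing species, Sanger sequencing its stock DNA if necessary.

- If it is present but misnamed, check that it has a reference for your amplicon and that the top hit clusters with independently identified members of its named species, since even perfect matches can be mislabelled. Correct the references or report at genus level.
- If it disappears during processing, adjust the responsible length, merging or chimera filter.
- If it is absent, amplify its DNA alone. Failure suggests primer mismatch or poor DNA, so try another primer pair. Success suggests competition, so rebalance the mixture.

Unexpected names closely related to missing members support misassignment. Unrelated taxa abundant in the soil samples suggest contamination or tag jumping, so check blanks and use unique dual indexes.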